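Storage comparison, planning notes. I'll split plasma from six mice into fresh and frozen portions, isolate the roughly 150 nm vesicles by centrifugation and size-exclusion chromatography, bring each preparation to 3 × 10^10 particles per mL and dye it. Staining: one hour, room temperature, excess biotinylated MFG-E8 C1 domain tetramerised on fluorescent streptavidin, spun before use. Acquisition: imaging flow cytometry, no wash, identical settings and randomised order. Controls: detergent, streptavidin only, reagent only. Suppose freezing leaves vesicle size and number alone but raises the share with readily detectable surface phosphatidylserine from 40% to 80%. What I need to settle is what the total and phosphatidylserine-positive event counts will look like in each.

Let's separate the two signals. The dye tells us that a vesicle is present, and streptavidin fluorescence tells us that it exposes phosphatidylserine. If we count totals on the dye, freezing should simply move events between gates. If exposure did not change, both preparations would read about 40% positive.

Could the tetramer link vesicles together? That would lower the counts, especially in the frozen sample, and hiding the doubling would require roughly twice as many vesicles per positive event there. Excess label favours rapid coating, however, and once one arm binds, the others are held beside the same membrane. Extensive bridging is therefore unlikely. The coat adds roughly ten nanometres per side, which does not turn one event into two.

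Could unwashed reagent supply false events? Free tetramers mainly add diffuse background, spinning removes aggregates, and the reagent-only and detergent controls would reveal remaining particles. We have also stipulated readily detectable staining.

We do need to distinguish staining concentration from acquisition concentration. At 3 × 10^10 per mL, vesicles are roughly 3 µm apart, so running them neat would put several in each image. We should dilute both equally after staining, roughly a hundredfold or more, and confirm that counts scale with dilution. This needs no wash.

Counted as single vesicles, the totals should be about equal, with twice as many phosphatidylserine-positive events after freezing. Per 10,000 dye-positive events, we expect about 4,000 positives in fresh samples and 8,000 in frozen samples, with negatives falling from 6,000 to 2,000.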